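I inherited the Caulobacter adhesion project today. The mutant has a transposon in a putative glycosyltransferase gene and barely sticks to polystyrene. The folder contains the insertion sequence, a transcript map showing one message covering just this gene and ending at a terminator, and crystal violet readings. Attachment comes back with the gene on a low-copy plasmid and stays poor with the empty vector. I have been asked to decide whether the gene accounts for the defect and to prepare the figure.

Before I trust a rescue, I want to know what else the plasmid could have restored. That matters when an insertion cuts off expression of later genes in an operon. The cloned copy can apparently cross over with the chromosome and bring those genes back, and neither an empty vector nor matching clones would expose it. For such a locus I would measure downstream expression and examine the chromosome in the rescued strain.

Here the map shows a gene transcribed alone. No other gene depends on its message, so there is no silenced remainder of an operon to revive. If a crossover did happen, it would give me a working copy of the very gene I am testing. I have no reason to add junction PCR or assays of the neighbours, and I can treat this as ordinary complementation.

This is what I will do:

1. I will match the strain labels to the insertion record and confirm that the plasmid insert has been sequenced.
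2. I will grow independent cultures of the wild type with empty vector, the mutant with empty vector and the mutant with the gene, all under the same selection.
3. I will start them at equal density, incubate them for the same time and record growth before washing and staining. Each plate will have wells of medium alone.
4. I will subtract those blanks, check that growth differences do not account for the staining, and average replicate wells so that each culture counts once.
5. I will plot every culture relative to the wild type and give the difference between the two mutant strains with a confidence interval.

If the fresh readings agree with the folder, I will write that disrupting this gene causes the attachment defect. Its enzyme activity remains a prediction, so the legend will still say putative.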